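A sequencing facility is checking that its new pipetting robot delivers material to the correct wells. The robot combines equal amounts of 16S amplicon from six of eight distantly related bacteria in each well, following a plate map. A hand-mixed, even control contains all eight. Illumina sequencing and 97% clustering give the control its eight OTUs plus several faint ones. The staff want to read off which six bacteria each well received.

Set a within-sample cutoff just above the control's largest spurious OTU and use it for every well. To see why, note that a member at fraction p yields about pD reads at depth D, so it survives a fractional cutoff c when p exceeds c. In natural communities many real members have tiny p, and tuning c on an even control deletes them. Here equal mixing gives p near 1/6, above the control's 1/8. A cutoff that comfortably spares the control's members therefore spares every properly delivered member too.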